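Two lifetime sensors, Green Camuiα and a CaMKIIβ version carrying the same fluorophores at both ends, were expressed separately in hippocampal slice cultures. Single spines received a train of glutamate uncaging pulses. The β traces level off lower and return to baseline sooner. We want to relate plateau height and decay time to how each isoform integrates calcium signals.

Suppose pulses arrive every Δ seconds, each adding signal a that decays with time constant τ. Below saturation, peaks approach a/[1 − exp(−Δ/τ)]. Phosphorylation between neighbouring subunits lengthens τ, so poor assembly should reduce both duration and plateau. Rescaling leaves τ unchanged.

Tags that α tolerates appear to disrupt β assembly in lysate, although neuronal consequences remain inferred. Therefore, before attributing either quantity to isoform, compare each sensor with a singly tagged reference by fluorescence-detection size-exclusion chromatography. If excess intact protein elutes late, change the linkers or tag positions, confirm assembly, and image again.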